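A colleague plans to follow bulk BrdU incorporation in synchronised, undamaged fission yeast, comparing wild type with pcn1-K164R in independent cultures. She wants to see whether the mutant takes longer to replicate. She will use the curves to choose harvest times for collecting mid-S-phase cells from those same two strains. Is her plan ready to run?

Yes, it is. This comparison misleads when its outcome is credited to Rad18-dependent ubiquitylation, because K164R slows bulk synthesis in undamaged fission yeast and deletion of the Rad18 ligase does not. Experience varies by lab, so such a claim needs checking with rad18Δ and the double mutant.

Her curves, however, will only set harvest times. A slow strain needs a later harvest whatever makes it slow, and she is measuring the very strains she will collect. She should run the pair as planned and harvest each where its incorporation reaches about half its plateau.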